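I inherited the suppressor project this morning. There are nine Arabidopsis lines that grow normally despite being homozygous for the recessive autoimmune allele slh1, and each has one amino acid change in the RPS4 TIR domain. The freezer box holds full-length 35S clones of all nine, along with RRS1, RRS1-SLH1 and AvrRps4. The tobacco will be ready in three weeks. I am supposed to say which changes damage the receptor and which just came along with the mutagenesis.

Above all, I need to test every change in the isolated TIR fragment as well as in the clones I already have. An impaired receptor can still kill tobacco when overexpressed with its partner. Perhaps abundance makes up for weak signaling, or perhaps the complex works differently. Either way, extra triggers could leave me discarding a real suppressor.

So I will first clone nine versions of RPS4 residues 1–250, tagged with GFP at the C terminus. Each goes into Nicotiana tabacum with no partner or effector. Every leaf also gets the wild-type fragment and plain GFP, and I will score death around day three.

The full-length clones need two mixtures, one with RRS1-SLH1 and one with RRS1 plus AvrRps4. I must keep wild-type RRS1 out of the first, since it suppresses autoactivity. For both formats I will harvest tissue for immunoblots before it collapses, because a green patch tells me little if the protein is missing.

My rule will be that reproducibly weaker death in either format, with normal protein, means impairment. Failing both is the most convincing result. Failing only as a fragment goes down as a TIR signaling defect undetected by the full-length assay. A change has to work in both to be a possible passenger.

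Then come crosses for the possible passengers and any split results. I will cross each line to an rrs1 knockout and to an rrs1 rps4 double knockout. If the first progeny are stunted and express defense genes while the second are healthy, the RPS4 mutation causes suppression.

I should not be surprised if a few of mine give split results, though the evidence is too thin to predict how many. The fragment could also be oversensitive, so I will look for a known neutral variant to run beside them.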